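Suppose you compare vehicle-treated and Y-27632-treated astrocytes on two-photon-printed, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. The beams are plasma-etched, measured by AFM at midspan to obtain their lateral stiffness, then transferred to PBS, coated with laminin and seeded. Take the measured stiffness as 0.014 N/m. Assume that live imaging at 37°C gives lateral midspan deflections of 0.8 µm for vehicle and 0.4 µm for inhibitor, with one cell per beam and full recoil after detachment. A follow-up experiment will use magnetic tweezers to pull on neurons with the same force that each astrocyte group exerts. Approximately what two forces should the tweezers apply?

Multiplying stiffness by deflection gives you about 11 and 5.6 nN. However, your images record only displacement, and a weaker cell on a softened beam would look the same. Those forces hold only if the stiffness measured before immersion still applies in culture.

Full recoil argues against permanent deformation, and one cell per beam excludes pooled forces. A thin laminin coat should add little stiffness. None of this establishes that the calibration survives transfer, so it helps to ask where the stiffness comes from.

For a double-clamped beam, bending gives k = 192EI/L³, and your lateral I is about 0.066 µm⁴. Using a modulus of roughly 15 MPa, which I am recalling for IP-PDMS, gives 0.0006 N/m, about 25 times below your measurement. Bending alone would require nearly 400 MPa. A plasma-hardened skin could contribute, but residual tension from shrinkage readily explains the gap. With k approximately 4T/L, you need only about 0.25 µN of tension, or 1% strain.

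If the beam is behaving as a taut string, very small length changes matter. Warming to 37°C could expand a silicone by a few tenths of a percent, and slight swelling or relaxation in medium could remove much of the remaining tension. Stiffness could then fall severalfold or more while the beam still recoiled completely. If a hardened skin is responsible instead, stretching becomes important because your larger deflection exceeds the beam width, and the linear estimate could be too low. Stretching also matters in a slackened beam, so even the twofold force ratio is insecure.

There is thus a substantial risk that 11 and 5.6 nN are wrong, most plausibly too high, and I would not set the tweezers from them. Measure lateral force against displacement on coated, cell-free beams in medium at 37°C after a matching soak, then apply the forces you obtain at 0.8 and 0.4 µm.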